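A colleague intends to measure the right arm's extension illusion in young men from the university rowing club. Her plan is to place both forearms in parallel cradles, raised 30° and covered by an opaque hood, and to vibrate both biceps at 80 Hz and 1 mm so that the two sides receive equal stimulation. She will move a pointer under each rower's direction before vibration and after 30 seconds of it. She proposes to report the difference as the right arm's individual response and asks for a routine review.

Rotate the left cradle outward until it is perpendicular to the right one, and retain its 30° elevation. Use this position for the baseline and for every vibrated judgement.

As drafted, the plan would understate the right arm's response by about a fifth. When concealed forearms rest in parallel, stimulating the left biceps too makes the right elbow's illusion some 2–3° smaller. Choosing a pointer over arm matching does not avoid this, and testing more rowers would only estimate the reduced value more precisely.

The proposed change removes most of that influence, though a small part may be left. It also respects her wish to stimulate both sides equally. The left arm receives the same vibration, and when vibrated by itself it has much the same illusion in either orientation.

The frequency, amplitude, timing and baseline subtraction are all suitable. Parallel cradles would be the right choice for studying how the arms interact, with the left vibrator on in some trials and off in others. As her question concerns one arm, I approve the plan with the left cradle turned.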